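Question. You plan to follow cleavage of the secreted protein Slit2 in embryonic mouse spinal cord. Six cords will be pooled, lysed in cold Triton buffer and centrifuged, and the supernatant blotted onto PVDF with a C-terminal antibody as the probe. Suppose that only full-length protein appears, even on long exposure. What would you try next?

Model answer. Only the soluble share of the tissue is being examined. The products of a cut can differ from their parent in solubility, so one may be abundant and still miss the gel. Here a fragment left in the pellet would make Slit2 seem uncut.

Fly Slit gives grounds for suspicion, although results vary between labs for unknown reasons. Its C-terminal fragment may show readily near 80 kDa, or emerge near 40 kDa after collagenase. Mouse tissue needs its own test.

Since the absent band cannot measure cleavage, I would inspect the whole lane and probe for the N-terminal partner. Next I would blot a hot SDS extract of the pellet and the medium from gently dissociated cords. Finally, I would incubate washed cells with and without collagenase, starting near 1 mg/mL for 20 minutes. A band found only after digestion would suggest matrix retention, provided that the enzyme does not generate it from soluble full-length Slit2.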